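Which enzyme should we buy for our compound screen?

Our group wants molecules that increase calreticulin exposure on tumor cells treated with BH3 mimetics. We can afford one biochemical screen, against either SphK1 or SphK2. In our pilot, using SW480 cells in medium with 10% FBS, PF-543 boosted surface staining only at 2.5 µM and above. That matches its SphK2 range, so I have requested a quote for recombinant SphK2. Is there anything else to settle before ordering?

Hold the order until you have tested 100 nM PF-543 in 5% delipidated FBS. Regular FBS contains sphingosine-1-phosphate (S1P), so it may hand cells the very product that SphK1 inhibition removes. Your pilot could send the whole screen after the wrong enzyme.

Grow the cells for 24 hours in complete medium, rinse, and titrate PF-543 in delipidated and regular serum from one lot. Treat for 20–24 hours, with and without a BH3-mimetic dose that is submaximal in each medium. Score enhancement as the combination signal divided by the mimetics-only signal in the same serum.

A nanomolar response after lipid removal makes SphK1 your candidate. If the micromolar requirement survives despite verified SphK1 inhibition, consider SphK2 or off-target activity. Confirm either answer genetically, also in delipidated serum, before spending the money.

Masking by S1P is plausible but unproven, so check whether albumin-bound S1P, restored to your regular medium's measured level, suppresses the response. Your eventual hits will also need testing under the S1P-rich conditions they may meet in vivo.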